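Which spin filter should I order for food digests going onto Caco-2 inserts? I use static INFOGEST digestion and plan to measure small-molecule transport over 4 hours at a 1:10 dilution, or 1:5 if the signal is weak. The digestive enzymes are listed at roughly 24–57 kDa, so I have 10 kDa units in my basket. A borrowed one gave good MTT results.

Choosing 10 kDa by enzyme size is common, but that filtrate can sharply lower transepithelial electrical resistance (TEER) at 1:10 while MTT looks fine. The leak inflates apparent absorption. Order 3 kDa, which generally keeps monolayers tight at 1:10. Whether 1:5 works depends on the food.

Experience varies across labs, so test each food for your full 4 hours against medium-only controls. Calculate 100 × (treated TEER after / before) / (control TEER after / before). Dilute further unless both this and viability reach 80% of control.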